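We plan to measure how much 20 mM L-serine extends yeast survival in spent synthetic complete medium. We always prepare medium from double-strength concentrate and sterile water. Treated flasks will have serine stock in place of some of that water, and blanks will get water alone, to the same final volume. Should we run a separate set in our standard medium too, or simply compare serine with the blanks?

Use the blanks. A lone baseline is worth questioning, because a control with activity of its own can cancel part of the effect being measured. That happens when D-serine is the reference: although it cannot replace the nutrient, it lengthens yeast lifespan at 10–30 mM, so L-serine's benefit looks smaller.

For that to happen, however, the control must differ somehow from an untreated culture. Your blank is concentrate plus the usual amount of water, which is your standard medium. Another set would duplicate it.

Inoculate replicate serine and blank flasks together, sample them on the same days, and report the difference in mean lifespan as the supplement's total benefit.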